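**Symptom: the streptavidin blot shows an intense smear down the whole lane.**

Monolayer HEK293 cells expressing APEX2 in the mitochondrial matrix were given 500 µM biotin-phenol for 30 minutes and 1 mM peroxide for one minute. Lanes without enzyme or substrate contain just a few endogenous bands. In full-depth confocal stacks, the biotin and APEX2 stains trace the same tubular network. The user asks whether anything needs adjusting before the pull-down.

**Assessment:** This is normal labelling of many different proteins. The same dose becomes a problem in tissue when excess radicals can reach extracellular matrix, leaving the strongest biotin micrometres from the bait despite clean controls. That calls for less substrate or a shorter reaction. Here the enzyme is enclosed by the inner mitochondrial membrane among densely packed targets, and the images already place the biotin with it.

**Action:** Keep the standard concentration and timing. Quench, lyse and enrich on streptavidin as usual, carrying the negative controls through to mass spectrometry.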